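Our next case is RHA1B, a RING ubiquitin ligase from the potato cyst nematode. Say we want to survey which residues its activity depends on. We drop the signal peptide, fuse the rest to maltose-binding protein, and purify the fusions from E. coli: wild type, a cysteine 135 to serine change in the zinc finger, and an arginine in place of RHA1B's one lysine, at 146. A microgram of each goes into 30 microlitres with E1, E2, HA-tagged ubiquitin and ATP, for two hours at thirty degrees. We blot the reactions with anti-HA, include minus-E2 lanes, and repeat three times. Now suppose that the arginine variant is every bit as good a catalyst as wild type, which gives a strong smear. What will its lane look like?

We should see a strong, high-molecular-weight smear, much like the wild-type one, that disappears when E2 is left out.

Since this assay relies largely on the ligase ubiquitinating itself, we might wonder whether removing its only lysine leaves ubiquitin with nowhere to go. For that to blank the lane, lysine 146 would have to be essentially the only usable acceptor in the tube. But the protein we purified is a fusion, and maltose-binding protein brings more than thirty lysines, many on its surface and all tethered close to the RING. A RING ligase works by holding the ubiquitin-loaded E2 in a reactive conformation, and lysines on an attached partner are ready targets. Once the first ubiquitin is on, its own lysines allow a chain to grow. Depending on the E2, we may also get free chains or chains on the E2 itself.

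Our blot detects the HA tag on ubiquitin, so all of these products count, whatever they are attached to. We have removed one possible acceptor among dozens, and with a microgram of fully active enzyme working for two hours, we are unlikely to notice the loss.

Across the three repeats, then, we expect the arginine variant to resemble wild type, while the cysteine 135 variant should give little or no smear if its zinc site is disrupted. We would correctly conclude that ligase activity does not require lysine 146.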